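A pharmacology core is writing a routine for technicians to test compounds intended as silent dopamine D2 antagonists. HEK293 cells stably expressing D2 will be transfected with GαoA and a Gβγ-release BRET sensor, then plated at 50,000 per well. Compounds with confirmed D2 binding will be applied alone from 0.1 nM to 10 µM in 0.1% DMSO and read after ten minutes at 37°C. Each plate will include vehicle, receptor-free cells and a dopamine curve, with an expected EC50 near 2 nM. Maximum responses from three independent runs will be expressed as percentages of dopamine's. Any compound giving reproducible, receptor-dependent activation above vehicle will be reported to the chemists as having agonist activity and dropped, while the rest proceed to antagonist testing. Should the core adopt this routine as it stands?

Our sensor reports free Gβγ, so we should ask what besides D2 agonism could raise the signal. A compound might activate an endogenous receptor, or alter the emission ratio through color, fluorescence or precipitation at 10 µM. Those effects should also appear in receptor-free cells, and the rule requires receptor dependence. Vehicle wells cover the DMSO, while a concentration series and three independent runs protect us from stray high wells.

Next we should consider amplification. D2 couples efficiently to GαoA, and a dopamine EC50 near 2 nM suggests substantial receptor reserve. A weak partial agonist could therefore look much stronger here than in tissue, although laboratories have had mixed results on how far this assay inflates weak responses. That would mislead us if we treated its percentage of dopamine's maximum as intrinsic efficacy or as a prediction for neurons. But we are only reporting that agonist activity exists, and the chemists want silent antagonists. Amplification reveals weak efficacy without giving any to a neutral ligand, so this sensitivity serves their purpose.

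Could we miss an agonist instead? Slow binding might delay responses at low concentrations, but these are confirmed binders tested up to 10 µM, where ten minutes at 37°C should usually be ample. Desensitization is unlikely to erase a weak response that quickly in such a well-coupled system. Failed transfection or a baseline too high to leave a useful window would show in the dopamine curve on that plate. An inverse agonist could lower the signal and proceed, as could a compound that barely occupies the receptor, but passing this step only earns a place in antagonist testing and does not certify a compound as neutral.

The controls address the plausible false signals, and the rejection rule matches the property the chemists want to exclude. We can be confident in having the core adopt the routine as it stands.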